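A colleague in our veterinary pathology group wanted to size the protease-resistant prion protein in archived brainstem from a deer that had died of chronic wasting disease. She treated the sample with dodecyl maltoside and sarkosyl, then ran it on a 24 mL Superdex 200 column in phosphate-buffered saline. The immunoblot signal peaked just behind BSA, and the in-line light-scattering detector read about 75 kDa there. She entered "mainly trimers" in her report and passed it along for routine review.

The trimer assignment needs independent support. Detergent-treated rodent prions can emerge near BSA while being far larger, apparently because they cling to the resin until the sample's trailing micelles free them. Those micelles weigh about 70 kDa and can dominate scattering, so both her readings could reflect detergent. Results vary between laboratories, and deer material needs its own testing, as follows.

1. Most importantly, sediment both the load and the peak fraction through sucrose or iodixanol velocity gradients, alongside monomer and size standards. Include a gradient containing detergent. Match sample density to the top layer so that particles cannot pile up and reaggregate. Real trimers will remain near the top.
2. Assay column fractions from before the void until well past the micelles, labeling them only by volume.
3. Inject the same concentration of detergents without protein. If the scattering peak recurs, its mass cannot be assigned to protein.
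4. Add both detergents to the running buffer and repeat. Movement toward the void suggests adsorption and need not mean reassembly.
5. Assay the peak before and after 300 kDa ultrafiltration. Heavy loss is only supporting evidence, since membranes also bind protein.
6. For a rough mass, spin sample and standards without a gradient at several forces for one fixed time. Find the force at which each has a top-to-bottom supernatant concentration ratio of 0.5. Fit the standards' log mass against log force and extrapolate. Elongation and bound lipid probably make the answer low.

If the methods conflict, she should report the sedimentation bound, with tissue source, disease stage and standards. Protease-resistant particles from late-disease brain mostly measure hundreds of kilodaltons to megadaltons, depending on the laboratory, although small oligomers can predominate early in infection or after in vitro amplification. For now, her entry should read "size undetermined, probably large multimers".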